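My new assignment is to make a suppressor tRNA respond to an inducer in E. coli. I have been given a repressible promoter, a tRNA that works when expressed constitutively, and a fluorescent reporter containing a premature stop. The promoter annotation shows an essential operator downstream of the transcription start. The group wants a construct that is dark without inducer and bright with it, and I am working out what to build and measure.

First I must give the tRNA its correct 5′ end, by placing a hammerhead ribozyme so that it cleaves immediately before the first mature nucleotide. My instinct was to attach the tRNA straight to the operator and let RNase P tidy up. That assumption is unsafe. The operator will be transcribed, and leaving it on the tRNA could give me dark cells whether I induce or not.

So my parts run promoter, operator, hammerhead, tRNA, processable trailer and terminator. I will make the hammerhead's 5′ arm the reverse complement of the tRNA's first several bases, then inspect the junction for stray cloning bases. A native leader is appealing, but it is untested, so I could only treat it as a side experiment.

Support for the ribozyme is itself limited to a single promoter and tRNA pairing, so I need my own checks. I will measure induced and uninduced fluorescence per optical density with and without it. A catalytically dead copy will tell me whether the cut matters, and the constitutive tRNA will vouch for the reporter.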